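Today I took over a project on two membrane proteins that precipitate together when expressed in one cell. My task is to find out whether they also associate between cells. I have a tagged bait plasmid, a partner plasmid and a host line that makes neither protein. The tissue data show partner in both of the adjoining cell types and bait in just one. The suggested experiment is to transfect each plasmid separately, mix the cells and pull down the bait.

In tissue, the bait's own cell also makes the partner. The bait might need that copy to catch a neighbour's, in which case the suggested mix would stay negative however often I repeated or crosslinked it.

I will therefore also mix cells carrying bait plus Myc-tagged partner with cells carrying only HA-tagged partner. After precipitating bait, I will blot for HA, which alone identifies the neighbour's copy, and check it against no-bait, no-HA and pooled-lysate controls. Evidence for this dependence is thin, so comparing both mixes is how I will check my pair.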